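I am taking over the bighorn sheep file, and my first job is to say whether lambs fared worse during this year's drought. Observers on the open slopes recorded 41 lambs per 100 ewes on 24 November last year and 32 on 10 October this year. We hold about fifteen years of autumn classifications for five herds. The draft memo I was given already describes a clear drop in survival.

The memo seems safe at first, because this year's lambs had 45 fewer days in which to die and still came out lower. But that assumes observers find the same mix of ewes all autumn. In caribou, observed ratios can increase while young are dying, possibly because mothers enter conspicuous groups last. I do not know whether our sheep behave that way, so I will estimate their own slope.

I will plot survey date against year to make sure the two can be separated. Then I will fit ratio = intercept + b × day of year + c × year, giving each herd a random intercept and treating growth and decline periods separately.

Taking 10 October as my reference, last year's value becomes 41 − 45b. The whole drop disappears if b is 0.2 lambs per 100 ewes per day. I will recalculate at each confidence limit of b, whatever its significance, and allow for sampling error in both counts. Unless the drop persists, the memo must say that reduced survival has not been established.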